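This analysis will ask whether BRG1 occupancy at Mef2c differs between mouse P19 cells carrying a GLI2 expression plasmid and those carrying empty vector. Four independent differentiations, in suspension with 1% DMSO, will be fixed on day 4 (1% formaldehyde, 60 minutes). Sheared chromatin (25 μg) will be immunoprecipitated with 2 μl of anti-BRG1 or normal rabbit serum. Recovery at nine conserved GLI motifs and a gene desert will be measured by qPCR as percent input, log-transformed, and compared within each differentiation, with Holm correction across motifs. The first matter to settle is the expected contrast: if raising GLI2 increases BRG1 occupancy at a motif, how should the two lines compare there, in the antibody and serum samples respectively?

At a responsive motif, anti-BRG1 should recover a higher percent input from GLI2 cells than from empty-vector cells, while serum recovery should be low and similar in both. More bound BRG1 means more of that DNA is captured by the antibody, whereas serum measures only nonspecific carryover. Vector cells may still exceed serum, since they contain endogenous GLI2 and BRG1.

The 60-minute fixation is long and could raise background, but both lines share it, and the serum and gene desert measure that background. We will therefore call occupancy increased where the paired log difference is positive across the four differentiations, survives Holm correction and has no comparable rise in either control.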